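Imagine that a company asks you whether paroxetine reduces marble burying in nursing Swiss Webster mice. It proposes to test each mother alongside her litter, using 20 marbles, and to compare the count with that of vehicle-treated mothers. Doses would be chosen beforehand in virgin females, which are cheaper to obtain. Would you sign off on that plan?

A burying count reflects the mouse's company as well as her treatment. Pups hold C57BL/6J mothers to about one marble in 20, hiding any decrease. For Swiss Websters, find out by testing five to eight untreated dams each way. If they bury zero to two with pups and clearly more alone, separate all groups equally.

Repeated low-dose citalopram reduces burying in separated C57BL/6J dams, though not detectably in virgins. Perhaps lactation sensitizes them, or perhaps the drug eases the reaction to separation. Ask the company to check the baseline and choose its doses in mothers.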